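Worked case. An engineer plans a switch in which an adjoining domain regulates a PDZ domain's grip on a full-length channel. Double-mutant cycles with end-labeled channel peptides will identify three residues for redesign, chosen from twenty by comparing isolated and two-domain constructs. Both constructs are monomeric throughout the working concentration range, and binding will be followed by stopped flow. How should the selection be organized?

Self-association often confuses comparisons between constructs, but these remain monomers. The less obvious issue is that choices made with a small proxy must work with a large partner. Since a coupling reflects every component of a complex, rankings can change when one component is exchanged.

The proxy here is the labeled channel peptide. Choosing the three largest differences obtained with a minimal version could direct the redesign toward residues with no special role when the channel binds. For reasons not established, prominent multidomain couplings can be lost when a peptide is extended, even though affinity is preserved. How widely this occurs is uncertain.

Selection should therefore have two stages. First survey the twenty positions with a six-residue peptide. Then, before any redesign, remeasure the leading candidates and several near-zero positions with the channel's last fifteen residues, using both constructs and the same mutations. Calculate the difference between constructs separately for each ligand. With errors near 0.1 kcal/mol per coupling, disregard differences under about 0.2–0.3, and advance only residues whose differences hold at both lengths.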